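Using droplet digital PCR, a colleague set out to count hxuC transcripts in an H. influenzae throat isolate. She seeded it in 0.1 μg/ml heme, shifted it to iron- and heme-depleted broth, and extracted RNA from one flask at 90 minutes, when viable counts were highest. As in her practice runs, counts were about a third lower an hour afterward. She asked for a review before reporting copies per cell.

Repeat the experiment with about 2 μg/ml heme in the seed culture. The recurring decline calls the 90-minute extract into question, since starved cells can yield erratic RNA before any loss shows on plates. Digital PCR counts whatever reaches the droplets, so a narrow confidence interval from one extract says nothing about agreement between flasks. Verify that viability now holds through 150 minutes and that independent cultures give similar total RNA and hxuC yields at harvest. Adjust the seed heme if they do not, and report copies only from validated conditions.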